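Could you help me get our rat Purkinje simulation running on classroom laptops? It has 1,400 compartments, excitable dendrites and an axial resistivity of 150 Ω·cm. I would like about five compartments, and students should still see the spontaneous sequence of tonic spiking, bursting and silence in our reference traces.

Ordinary branch merging shortens the dendrite, endangering your tonic phase (in pyramidal cells, bursting), and extra load is unlikely to save it. Join the soma to three merged cylinders through one active neck, provisionally 400 µm long and 3 µm across. Multiply dendritic capacitance, calcium shell depth, and channel and transporter densities by the full-to-reduced dendritic area ratio after every adjustment. Fit the neck's length at your 150 Ω·cm against all three phases. Lengthen it if bursts begin immediately, and explore both directions if they vanish.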